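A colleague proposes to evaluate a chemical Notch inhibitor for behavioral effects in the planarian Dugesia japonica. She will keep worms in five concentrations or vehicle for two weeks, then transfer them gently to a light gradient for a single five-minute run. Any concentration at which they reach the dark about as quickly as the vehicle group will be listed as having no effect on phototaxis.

A gentle transfer and a single run support a conclusion about resting behavior only. In asexual Schmidtea mediterranea, Notch pathway RNAi depletes glia yet leaves rested phototaxis nearly intact. After 20 minutes of shaking under direct light, those worms reach the dark late or fail altogether, while controls are unimpaired. Glial loss probably underlies this. An inhibitor could produce a similarly hidden defect in Dugesia.

She should treat her planned run as the baseline. Drug and vehicle groups should then spend 20 minutes on an orbital shaker at 50 to 100 rpm, lit by an LED from 25 to 30 centimeters, with no rise in water temperature. A second run should follow after a short, standard pause, alongside repeat runs of unstimulated worms. If vehicle animals falter, she should ease the stimulus.

The analysis should compare changes between groups, include non-arrivers, and examine speed and heading. Staining will show whether the drug removes glia.

She should pilot this with vehicle and the highest tolerated concentration before committing to the full series.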